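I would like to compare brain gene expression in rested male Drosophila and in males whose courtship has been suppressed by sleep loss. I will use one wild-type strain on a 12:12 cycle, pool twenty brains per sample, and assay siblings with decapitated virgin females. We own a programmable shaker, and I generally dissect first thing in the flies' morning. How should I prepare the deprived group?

You will be using a treatment to produce a behavioural state, and then labelling samples with that state. Such labels fail if the duration and timing don't produce it, or if the treatment changes something else as well. Shaking for one night to suit your dissections would probably give you brains from males that court normally. Their expression changes, some perhaps due simply to being jostled, would then be misread as signs of suppressed courtship.

With lights-on as ZT0, a ZT12-ZT0 window leaves courtship largely intact, possibly through dawn arousal, though that remains a guess. ZT16-ZT4 lowers it, while sixteen hours impair it severely.

Shake from ZT12 to ZT4 at 15 seconds per minute. Collect brains 30 minutes later, together with undisturbed controls, while confirming the deficit in siblings. Collect a third group at that hour after shaking over ZT20-ZT4 at 30 seconds per minute. It receives the same total agitation with less lost sleep, so concentrate on genes that distinguish the sixteen-hour males from both other groups.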